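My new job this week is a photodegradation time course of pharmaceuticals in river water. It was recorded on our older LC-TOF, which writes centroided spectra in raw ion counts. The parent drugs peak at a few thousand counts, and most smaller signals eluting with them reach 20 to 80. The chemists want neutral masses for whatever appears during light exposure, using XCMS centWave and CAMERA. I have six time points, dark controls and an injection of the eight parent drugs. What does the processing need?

Those small counts worry me. The default centWave prefilter demands three scans at 100 or more, so I could keep the protonated ions, lose most adducts and fragments, and see nothing amiss. CAMERA cannot infer a mass from one ion. I will start with `prefilter = c(0, 0)`, group with `groupFWHM`, and avoid a strict `groupCorr` cutoff, which can separate true partners. The evidence comes from TripleTOF instruments, so I will process our drug injection with the prefilter on and off, and choose settings under which the drugs keep their companion ions.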